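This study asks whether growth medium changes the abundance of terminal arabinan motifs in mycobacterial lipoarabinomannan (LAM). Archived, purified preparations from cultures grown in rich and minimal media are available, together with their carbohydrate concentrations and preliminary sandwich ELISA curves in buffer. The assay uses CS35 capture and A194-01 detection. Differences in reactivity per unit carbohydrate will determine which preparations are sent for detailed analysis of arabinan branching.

ELISA reactivity reflects accessible termini, and roughly a third or more of native termini can carry succinate within the epitope. Ranking native preparations could therefore mistake a difference in esterification for a difference in branching. The primary comparison will use deacylated LAM, because mild base removes esters while retaining glycosidic bonds.

**Preparation.** Each sample will be halved. One half will receive an equal volume of 0.5 N NaOH at 37 °C, followed by equimolar acid and desalting. A pilot at 30, 60 and 120 minutes will identify the earliest complete shift. The other half will undergo matching processing with premixed acid and base. All concentrations will be reassigned from recovered carbohydrate.

**Measurement.** Paired halves will share a plate coated with CS35 (10 µg/mL) and blocked with 1% BSA. Twofold dilutions in PBS will begin near 12.5 ng/mL and continue three or four steps further for treated halves, with wider ranges if either asymptote is missing. A 90-minute incubation at room temperature will precede biotinylated A194-01 (250 ng/mL) and streptavidin-HRP. Direct antigen coating is excluded because loss of the anchor's fatty acids probably reduces adsorption, whereas antibody capture suffers no net penalty.

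**Quality checks.** We will fit each curve and report gain as native EC50 divided by deacylated EC50. We anticipate saturation at approximately eight- to tenfold lower concentrations after treatment. Unshifted samples will prompt a recovery check and, if material allows, proton NMR for residual succinate near 2.4–2.6 ppm. Detection limits will be derived independently from the blank mean plus three standard deviations.

**Decision.** Log EC50 values will be compared between media, with independent cultures as replicates. Differences that persist after deacylation will justify branching analysis. Differences that vanish will be provisionally attributed to acylation.

**Limitations.** The gain will not be read as a succinate measurement, since unmasking is inferred and aggregate dispersal may contribute. Conclusions will apply only to this antibody pair and culture-derived LAM in buffer.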